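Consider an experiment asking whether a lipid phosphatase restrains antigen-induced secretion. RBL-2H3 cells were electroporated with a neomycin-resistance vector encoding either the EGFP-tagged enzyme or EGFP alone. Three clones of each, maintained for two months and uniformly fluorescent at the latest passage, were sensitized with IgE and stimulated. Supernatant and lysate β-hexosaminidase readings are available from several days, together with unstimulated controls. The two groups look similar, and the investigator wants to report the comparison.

A whole-well secretion measurement pools the output of every cell, whether or not that cell expresses the construct. After a transient transfection reaching half the population, an effect therefore appears at roughly half its size. In that setting, treating RBL-2H3 cells with 0.6 mg/ml G418 between 24 and 48 hours after electroporation can enrich those carrying a resistance plasmid.

These cultures, however, are established clones with uniform fluorescence. They contain no appreciable nonexpressing population to remove, so the existing readings can be analyzed in the ordinary way.

For each well, divide supernatant activity by the sum of supernatant and lysate activities. Check that spontaneous release is low, and subtract it from stimulated release. Average the repeated measurements for each clone, then compare the groups with clones as the independent units, because clones can differ in secretion regardless of their transgene.

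Report the difference with its confidence interval. Similar values mean that no effect of the tagged phosphatase was detected at this expression level, and the interval shows how large an effect remains plausible.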